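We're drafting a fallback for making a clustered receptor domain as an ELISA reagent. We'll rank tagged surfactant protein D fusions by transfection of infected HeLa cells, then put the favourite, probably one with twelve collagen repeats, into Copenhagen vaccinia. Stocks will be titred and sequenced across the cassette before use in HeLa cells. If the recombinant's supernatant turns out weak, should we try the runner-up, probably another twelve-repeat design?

A damaged insert would be the usual suspect, but your sequencing will have excluded that. What concerns me is that both choices come from the same preliminary test, and share an architecture. When a test differs from production, similar candidates may be overrated together.

Your test expresses the gene from a plasmid, whereas production uses the viral genome. If the collagen design copes badly with that change, its sibling could cost another round of construction and persuade you that the receptor domain is at fault.

Collagen-containing fusions can indeed win by transfection and fail together as recombinants, where a lower-ranked collagen-free fusion with a flexible linker does much better. This is unexplained, and only a suspicion for your partner.

Make that collagen-free design your fallback, and build it alongside the favourite. Compare matched infections, with saved screening supernatants in the same assay. On a reducing tag blot, weak bands would indicate low yield, while normal bands with little activity would suggest faulty function or assembly. Keep whichever virus gives more activity per volume.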